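When two calcineurin inhibitors barely slow a fungus, a quick reading says that it hardly needs the enzyme. Deleting the gene can nevertheless impair it severely. Both drugs must accumulate and act inside the cell, and possibly both fall short.

Similarly, a mutation recurring among the best clones from a library looks repeatedly vindicated. It may just be inherited from an ancestor that became common before selection, possibly during cloning. In each case, linked evidence is counted as independent.

**Worked case**

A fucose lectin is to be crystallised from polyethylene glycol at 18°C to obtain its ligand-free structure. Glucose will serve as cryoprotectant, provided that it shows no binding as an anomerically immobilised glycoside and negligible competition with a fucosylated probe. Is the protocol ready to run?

Approval hangs on two screens, and wherever screens have a loophole in common, passing both proves less than it seems. Like the two drugs, these may never reach what matters: a separate site that buries the anomeric hydroxyl. Concentrated glucose could fill it, spending the beamtime on an unintended complex.

The protocol needs an equivalent of the gene deletion, because a sugar negative in both screens can bind as strongly as the recognised ligand. Measure free glucose by calorimetry, with fucose for comparison, using 50 µM protein and twenty 2 µL injections of 50 mM sugar. Subtract dilution heats and verify flat traces at another temperature. Any binding rules glucose out, but cryoprotectant concentrations can fill sites too weak for this titration to detect, so even after flat traces prefer a non-sugar cryoprotectant or inspect the electron density for bound glucose.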